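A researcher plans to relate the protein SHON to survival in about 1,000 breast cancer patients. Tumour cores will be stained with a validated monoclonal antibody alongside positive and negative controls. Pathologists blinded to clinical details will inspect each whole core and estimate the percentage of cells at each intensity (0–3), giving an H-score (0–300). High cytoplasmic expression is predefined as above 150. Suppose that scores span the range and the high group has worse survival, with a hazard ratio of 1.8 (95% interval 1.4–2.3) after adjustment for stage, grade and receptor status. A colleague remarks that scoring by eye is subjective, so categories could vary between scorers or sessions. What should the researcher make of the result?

Let's start with what scoring by eye does to a tumour. A core near 150 might be called 140 one day and 165 the next, whereas one at 40 or 260 will rarely change category. So we do expect some misclassification. To create a hazard ratio of 1.8, however, those errors would have to push patients who later die into the high group, beyond what stage, grade and receptor status predict. Our scorers don't know the outcomes. They can see aggressive morphology, but adjusting for grade accounts for much of that. Errors unrelated to outcome mix the groups and generally pull the ratio towards 1.

Now let's follow the tissue. Formalin preserves it but also masks epitopes, storage can weaken antigenicity, and retrieval can loosen cores. If older blocks stained differently and also came from patients given older treatments, we could get a spurious link. But that would need a strong trend, and fading would most naturally pair weak staining with poorer survival, the opposite of what we see.

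Then we have the staining itself. Detection reagents can pick up endogenous peroxidase or, in biotin systems, cytoplasmic biotin. Drying between washes darkens edges, and heavy counterstain can hide faint signal. Yet exceeding 150 takes, for example, moderate staining in more than three quarters of the cells. Background that strong should be evident in the negative controls, and a weaker haze would mainly move borderline cases.

We should therefore accept the result: high cytoplasmic SHON is associated with about an 80% higher hazard of death in this cohort, with an interval of 40% to 130%, after the stated adjustments. Scoring variability is more likely to have weakened the association than created it. Rescoring a subset would show how reproducible the cut-off is, but the prognostic finding stands, without establishing that SHON causes the worse outcome.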